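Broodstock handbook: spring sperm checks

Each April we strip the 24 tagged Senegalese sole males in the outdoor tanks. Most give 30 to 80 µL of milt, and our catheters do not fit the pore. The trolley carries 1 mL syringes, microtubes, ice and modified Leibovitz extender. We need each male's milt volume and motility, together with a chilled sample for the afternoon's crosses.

Most people would first try a dry syringe, keeping the cleanest drops to measure and dilute. However, sole milt nearly always carries urine, which appears to activate sperm early. Even a few undiluted minutes cost motility and storage life.

1. Before lifting the fish, draw up 120 µL of extender, keep it at the tip and note the reading. This is four times our lowest usual yield, and having it already in the syringe matters most.
2. Massage the testes gently, then press along the ducts to bring milt to the pore.
3. Draw every drop straight into the extender and mix gently. Include drops with urine, because they contain usable sperm.
4. Subtract the preload from the final reading to obtain milt volume. Measuring afterwards avoids delaying dilution.
5. Top up to four parts extender per part milt, so that samples are comparable.
6. Hold over ice, then at 4°C, to slow deterioration.
7. Activate 1 µL in 20 µL of seawater and score at 30 seconds, in triplicate. Repeat before crossing, because motility declines within six hours.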